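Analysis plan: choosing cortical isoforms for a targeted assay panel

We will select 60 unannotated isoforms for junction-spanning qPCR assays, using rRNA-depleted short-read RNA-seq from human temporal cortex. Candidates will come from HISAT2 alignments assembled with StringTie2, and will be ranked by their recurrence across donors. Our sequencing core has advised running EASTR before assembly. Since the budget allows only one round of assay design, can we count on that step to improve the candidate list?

Yes. In human cortex, EASTR reduces unannotated introns in StringTie2 assemblies by about 5–20%, usually with a small gain in reference transcripts. Aligner tuning does not match this.

It addresses false introns that HISAT2 and STAR place between nearby similar repeats. Suspect junctions take five to eight times as large a share of spliced alignments in rRNA-depleted cortex as in poly(A)-selected cortex. Because they can be canonical, annotated and recurrent, our ranking could favor them.

We will process every alignment with EASTR, which compares 100-base windows around both splice sites, counts genomic copies of the similar sequence and removes suspect alignments. We will assemble afterward, retaining motif, overhang and support checks because junctions with dissimilar flanks pass the screen.

Some flagged junctions could be real, so we will archive the list and realign reads for any priority target end-to-end without splicing. A close fit to a repeat copy will exclude it. If its reads fit only when spliced and reach unique sequence on both sides, it will remain a candidate, with a genomic deletion check and direct RNA confirmation sought before we order its assay.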